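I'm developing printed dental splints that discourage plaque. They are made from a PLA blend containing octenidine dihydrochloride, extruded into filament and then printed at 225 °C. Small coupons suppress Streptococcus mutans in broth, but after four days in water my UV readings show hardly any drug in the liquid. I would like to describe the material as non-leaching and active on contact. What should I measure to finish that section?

Hold off on the non-leaching claim until you have tried a liquid that dissolves the processed drug. Printing temperatures like yours can make octenidine barely soluble in water without inactivating it. Broth may draw out enough to suppress bacteria while water shows next to nothing.

1. Put loose drug through both of your heating steps, and compare its water solubility with untreated powder. The effect is not widely confirmed, so this check matters.
2. Mix 20 g Tween 20 with 980 g water and find the heated powder's solubility there at 37 °C.
3. Give each coupon enough of this solution to dissolve three times its drug content, starting from 20 mL.
4. Shake at body temperature for seven days, alongside coupons in water and sterile broth.
5. Follow absorbance at 280 nm with separate calibrations and placebo coupons for each liquid, allowing for drug removed by sampling.
6. Extract what remains.

Substantial release into Tween means the drug can leach, though probably less would in a mouth. Only low release throughout, with the drug recovered from the coupon, supports retention.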